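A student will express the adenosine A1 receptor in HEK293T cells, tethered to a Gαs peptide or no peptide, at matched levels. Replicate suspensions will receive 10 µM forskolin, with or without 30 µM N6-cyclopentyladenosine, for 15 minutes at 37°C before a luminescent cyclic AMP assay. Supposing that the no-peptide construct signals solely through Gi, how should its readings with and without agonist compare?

Forskolin stimulates adenylyl cyclase, and an A1 receptor acting through Gi opposes it, so the transfected receptor alone would lower cyclic AMP. The agonist concentration matters, however. N6-cyclopentyladenosine acts at A1 at roughly 1 to 10 nM, so 30 µM is thousands of times higher than needed. The inhibitory arm has long since saturated, and extra agonist can only recruit other targets.

HEK293T cells have such a target in their endogenous A2B adenosine receptors, which couple to Gs. This agonist activates A2B with a potency of roughly tens of micromolar. Taking 20 to 30 µM as a rough half-maximal concentration, the planned dose gives about half of the available A2B response, whereas 100 nM would give less than 1% while still nearly saturating A1.

The two opposing effects can now be compared. Forskolin at 10 µM does not saturate the cyclase, and it acts synergistically with activated Gαs, so even modest A2B activation can raise production severalfold within minutes. Gi might typically remove something like half of the forskolin response, in which case a twofold boost is enough to cancel it. Moreover, Gi inhibition is confined to cells expressing the construct, while A2B acts throughout the suspension. Matching construct levels does not remove this background.

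The agonist-treated readings are therefore unlikely to show a clean Gi-mediated fall. Cyclic AMP will most likely be similar to or higher than with forskolin alone, with the exact balance depending on expression, even though the construct signals solely through Gi. In an assay where light falls as cyclic AMP rises, this means similar or lower raw luminescence. A rise in cyclic AMP would not demonstrate A1 coupling to Gs. To measure inhibition, the student should use roughly 30 to 100 nM agonist or block A2B with a selective antagonist such as PSB-603, and run untransfected cells under the same conditions.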